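In Sequenom iPLEX genotyping of Black Tiger shrimp, subtracting each peak's reported uncertainty from its area can markedly tighten a SNP's homozygote clusters while barely moving heterozygotes. The usual approach, taking ratios of raw areas and reserving uncertainties for quality control, can carry avoidable scatter into continuous genotypes and pool calibration.

Subtraction may remove baseline noise recorded for the absent allele, but it could also erase weak real peaks, so better parentage or pool accuracy is not established. On other panels or platforms, and when rare alleles in pools matter, calibrate with and without subtraction. Keep it where cluster separation improves without increasing errors in known trios or pools of genotyped members.

Even after subtraction, some homozygote means in these shrimp sit far from 0 and 1, sometimes by about a quarter of the scale. A heterozygote-only correction cannot fix this, although it suffices when those means already sit at 0 and 1. Likewise, reserving uncertainties for quality control remains right if you use only the vendor's discrete calls.

For individuals and pools alike, calculate:

x = area_A − uncertainty_A

y = area_B − uncertainty_B

One way to exclude weak assays is to drop those with x + y below 3. Set remaining negative values to zero, then calculate the B-allele proportion, for example on this angular scale, using radians:

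p = atan2(y, x) / (π/2)

For each SNP, estimate the mean and standard deviation of p in each genotype class from called individuals.

For parentage, one option is to evaluate each class's normal density at p and normalise the three values into genotype probabilities. Under this model, one conflicting SNP can carry about ten times the log-likelihood penalty it receives with discrete calls and a 1% error rate. In these shrimp, the two approaches often pick different parents. Which is more accurate is unknown, so run both and treat disagreements as unresolved.

For pools, expect better frequency estimates from SNPs with well-separated clusters. Calibrating against all three genotype means gives shrimp pool frequencies that closely track those from individually genotyped members. One way is to interpolate linearly between (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping outside that range.

Subtract each peak's uncertainty before computing the allelic proportion, then calibrate pools against all three genotype means.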